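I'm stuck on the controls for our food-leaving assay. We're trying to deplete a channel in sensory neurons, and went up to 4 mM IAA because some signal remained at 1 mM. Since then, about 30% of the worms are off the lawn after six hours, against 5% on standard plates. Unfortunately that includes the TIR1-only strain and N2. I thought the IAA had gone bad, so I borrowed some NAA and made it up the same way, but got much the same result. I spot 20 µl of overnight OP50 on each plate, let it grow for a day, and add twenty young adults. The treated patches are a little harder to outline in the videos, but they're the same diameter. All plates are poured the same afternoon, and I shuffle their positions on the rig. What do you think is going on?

My best bet is that OP50 grows poorly on your 4 mM plates, so the worms are leaving a thinner lawn. At that dose, both IAA and NAA from ethanol stocks can give poorer lawns, so swapping them wouldn't be expected to help. Your faint patches fit that, and their diameter mostly reflects how far the drop spread. The N2 result shows that the effect doesn't need channel depletion.

These are the causes I'd consider, in order:

- The lawns are thin. Grow OP50 in liquid, concentrate it about tenfold to a fixed OD, and spot equal amounts shortly before the assay, so that food no longer depends on growth on the plate. Lawns also tend to grow better on K-NAA, the potassium salt dissolved in water, though it's unclear whether the salt form or the lack of ethanol is responsible.
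- The solvent is responsible. If both stocks were 400 mM in ethanol, your plates contain 1% (about 1.5% from 250 mM stocks), which can affect behavior and which standard plates lack. Match the solvent at each dose or use K-NAA.
- Auxin itself is affecting the worms at this dose. In that case, lower the concentration or keep it out of the assay plates.

To separate these, run N2 on standard, solvent-only, 4 mM IAA and 4 mM K-NAA plates, each with either your usual lawn or a fresh concentrated one, using three or four plates per condition. If leaving falls to baseline on the matched lawns, food is the likely explanation. Leaving on solvent alone implicates the solvent, while leaving that persists only on auxin suggests a direct effect. Since rich lawns can mask mild aversion, also wash off a few of your usual treated and untreated patches into equal volumes and compare their OD600. Before switching to K-NAA, compare it with IAA in your channel strain on matched lawns, since they can give different depletion phenotypes.

As a fallback, deplete overnight on well-fed 4 mM plates, then assay on matched lawns at 1 mM, provided the controls behave normally there. Auxin-free assay plates are another option, but check that the channel hasn't returned by six hours. Keep the TIR1-only strain on the same treatment, since that is the comparison that isolates the effect of losing your channel.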